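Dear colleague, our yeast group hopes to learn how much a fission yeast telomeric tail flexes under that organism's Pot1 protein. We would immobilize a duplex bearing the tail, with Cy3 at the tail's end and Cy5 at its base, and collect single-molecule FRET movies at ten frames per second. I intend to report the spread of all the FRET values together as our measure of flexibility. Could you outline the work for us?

Base your answer on individual traces and two acceptor positions. Human POT1 on four repeats looks static when pooled although most molecules fluctuate, and its largest upward swings roughly double with the acceptor 4.5 base pairs inside the duplex. If yeast Pot1 behaves similarly, your plan would understate its motion.

First examine your existing construct's traces for opposing donor and acceptor changes. Confirm continued binding with bare-DNA, protein-titration and competitor controls. The best site for your protein is unsettled, so next try Cy5 four to five base pairs inside, and compare swings from each construct's bound baseline.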